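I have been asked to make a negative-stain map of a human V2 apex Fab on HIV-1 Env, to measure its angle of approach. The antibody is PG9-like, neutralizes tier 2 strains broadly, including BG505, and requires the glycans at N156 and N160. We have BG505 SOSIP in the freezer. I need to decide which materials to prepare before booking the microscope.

Above all, I should match the trimer to what this antibody needs, which means keeping both apex glycans. Our BG505 stock has them.

When would I choose differently? Some macaque V2 Fabs turn up only on single protomers with one Env, though they bind stabilized CH505.N156Q SOSIP as an intact trimer. Those antibodies hit open, tier 1 viruses hard, act weakly on primary strains and can gain potency when the N156 glycan goes. With one of those, I would try that construct before claiming trimer destruction. I would also test PGT145 binding before purification and inspect the particles, since some N156 mutants fare badly on both counts.

My antibody requires N156 and neutralizes tier 2 strains broadly, so it is a canonical apex binder. Removing the glycan would take away something it needs, and I have no reason to order a mutant.

I'll thaw the BG505, run the usual grid of trimer alone, add excess Fab and collect images, expecting about one Fab at each occupied apex.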